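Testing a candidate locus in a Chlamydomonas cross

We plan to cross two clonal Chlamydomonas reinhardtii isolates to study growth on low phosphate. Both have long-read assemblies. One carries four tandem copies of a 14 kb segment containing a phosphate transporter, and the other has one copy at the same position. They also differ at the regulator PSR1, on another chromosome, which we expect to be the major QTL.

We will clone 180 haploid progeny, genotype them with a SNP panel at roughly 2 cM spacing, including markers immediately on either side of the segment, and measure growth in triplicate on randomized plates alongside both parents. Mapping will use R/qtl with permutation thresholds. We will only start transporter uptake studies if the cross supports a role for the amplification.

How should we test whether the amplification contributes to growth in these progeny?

The hypothesis concerns transporter dosage, while the SNP panel records ancestry. Those are interchangeable only if the array stays at four copies from the parent culture through to the growth assay. Can we count on that? Four direct repeats of 14 kb offer ample homology for looping out or unequal sister exchange, and neither event would disturb the flanking SNPs. We don't know the rate here, and frequent losses could make a useful amplification look irrelevant.

Since a negative result ends this line of work, count the copies directly. Take DNA from every phenotyped culture and run qPCR for the segment against a single-copy locus, with both parents included. Plot the counts by flanking haplotype. If they sit at one and four, the ordinary marker test is adequate too.

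Then regress clone mean growth on measured copy number within each PSR1 genotype, allowing for plate effects. PSR1 controls the starvation response, so extra copies might help with only one allele. A clear positive slope in either class would justify starting the uptake studies.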